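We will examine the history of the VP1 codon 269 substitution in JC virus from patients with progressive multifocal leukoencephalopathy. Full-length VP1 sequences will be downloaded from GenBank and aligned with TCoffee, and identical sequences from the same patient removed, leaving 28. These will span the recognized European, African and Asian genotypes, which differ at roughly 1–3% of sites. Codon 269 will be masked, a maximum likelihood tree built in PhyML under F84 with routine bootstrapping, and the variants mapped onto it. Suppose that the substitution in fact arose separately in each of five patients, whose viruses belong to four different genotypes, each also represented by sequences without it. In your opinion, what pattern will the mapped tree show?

Let's count the signal first. VP1 is about 1,065 bases long, so 1–3% divergence gives us roughly 10–30 differences between genotypes. That is far from saturation, and alignment should be straightforward. Against those differences we have one convergent codon, which we have masked, so it cannot pull the mutants together. Any other shared adaptive changes would probably number only one or two.

Could tree error scatter a single mutant lineage and mimic independent origins? Within a genotype, where sequences may differ at only a few sites, branching order could certainly be wrong. But moving mutants into four different genotypes would require overriding many genotype-defining sites several times, which is very unlikely. Here we have also stipulated that the origins are independent.

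Weak resolution matters mainly for the two patients who must share a genotype. If they happen to fall as sisters, we could count their two events as one.

We should therefore see the substitution scattered over tips in four genotype clades, each mutant grouping with non-mutant relatives, with no single mutant clade. Support should be better for genotypes than for branches within them. The mapping should indicate at least four independent origins, and five if non-mutant sequences separate that pair.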